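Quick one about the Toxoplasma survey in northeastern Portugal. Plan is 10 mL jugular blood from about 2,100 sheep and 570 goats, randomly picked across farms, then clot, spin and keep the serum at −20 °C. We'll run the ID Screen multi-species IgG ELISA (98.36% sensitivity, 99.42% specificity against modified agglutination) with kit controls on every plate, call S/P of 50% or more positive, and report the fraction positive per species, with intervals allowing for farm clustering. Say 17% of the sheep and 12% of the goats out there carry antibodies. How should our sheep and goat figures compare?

The fraction testing positive differs from true seroprevalence by the balance of missed positives and false alarms, so these need comparing. Among 2,100 sheep, about 357 would carry antibodies. The assay would miss roughly 6 and wrongly flag roughly 10 of the other 1,743, giving 361 positives, or 17.2%. Among 570 goats, about 68 would carry antibodies, with roughly 1 missed and 3 wrongly flagged, giving 70 positives, or 12.3%.

The net bias is therefore only 0.2 to 0.3 percentage points, in the same direction for both species. Erasing the gap would require specificity to fall to about 94% in goats alone, or sensitivity to about 70% in sheep alone. Both are far from the stated performance. Saturation by strongly positive sera would not matter, since they remain above the cutoff.

Sampling uncertainty is considerably larger. With independent animals, the 95% margins would be roughly ±1.6 points for sheep, ±2.7 for goats and ±3.1 for their difference. Animals on a farm share exposure to cats, feed and water, and an illustrative design effect of two to three would widen the margin on the difference to roughly ±4.5 to ±5.5 points. The planned intervals already allow for such clustering.

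The sheep figure should come out near 17% and the goat figure near 12%, with sheep about five points higher, or 1.4 times as often positive. Both fractions can be reported as planned. The goat estimate will be less precise, and the interval for the difference could include zero if clustering is strong.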